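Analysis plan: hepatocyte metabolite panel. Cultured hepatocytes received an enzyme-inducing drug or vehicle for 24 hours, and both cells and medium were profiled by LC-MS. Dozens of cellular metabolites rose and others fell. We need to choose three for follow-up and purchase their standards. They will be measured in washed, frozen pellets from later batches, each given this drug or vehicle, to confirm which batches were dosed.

Most analysts would begin with the largest reproducible increases in the cells, and we will do so too.

That ranking misleads when the goal is a metabolite that recreates a drug's effect on being added to a culture. In such a search, an exported signal can fall inside cells, and large increases can be unrelated to the phenotype, so an inactive comparator and the raw medium traces are needed. Our three compounds, however, only have to distinguish dosed pellets from vehicle pellets. They need not cause anything, and the pellet is the very material the final assay will measure.

We will normalize to cell amount, compare log intensities between groups, and control the false discovery rate at 5%. Significant increases will be ranked by fold change, favoring clean peaks whose treated and vehicle ranges do not overlap. We will confirm the top three identities against standards, set cutoffs, and check those cutoffs on independent batches with the treatment labels concealed. No additional drug arm or reprocessing of the medium is required.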